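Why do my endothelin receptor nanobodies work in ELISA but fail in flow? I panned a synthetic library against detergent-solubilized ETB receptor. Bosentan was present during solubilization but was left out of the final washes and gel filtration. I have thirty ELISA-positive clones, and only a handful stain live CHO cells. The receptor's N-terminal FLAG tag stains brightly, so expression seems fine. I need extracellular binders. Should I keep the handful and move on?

Nanobodies selected against nominally empty, detergent-purified receptor sometimes bind its outer face on cells only when a particular ligand is in the pocket. Often it is the ligand that was washed out during purification. The drug can form part of the binding surface, so your negative stains don't reveal which face those clones recognize.

Rescreen all thirty as follows.

1. Set up vehicle and bosentan for every clone. This pair matters most, and a related drug is no substitute, because a single group can decide binding. Add any ligand used during expression, an agonist such as endothelin-1, and at least two other ETB antagonists with different sizes and substituents.
2. Calculate occupancy as L/(L + Kd), where L is the final ligand concentration, and aim for about 99%. A final 5 µM covers a Kd up to about 50 nM. Check bosentan's affinity at ETB, as you may well need more.
3. Incubate cells for 30 minutes at 4°C with twice the final concentration, normally 10 µM.
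4. Add an equal volume of 500 nM nanobody and leave for an hour.
5. Keep the ligand saturating in the washes, the secondary stain, and the tube on the cytometer. Otherwise the complex may fall apart before you read it.
6. Gate on FLAG-positive cells. A sensible first cutoff is fivefold over receptor-negative cells in the same ligand, in any condition.
7. Score hits as independent of ligand, blocked by it, or dependent on it. Leave the rest unassigned and try them on permeabilized cells.

Confirm dependent clones with binding curves in both conditions. They may be allosteric modulators, so test signaling with the partner drug present and measure radioligand dissociation.

Experience with this effect is limited. Your panning didn't favor the outer face, so many negatives may really be intracellular, and no ligand will reveal those on intact cells.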